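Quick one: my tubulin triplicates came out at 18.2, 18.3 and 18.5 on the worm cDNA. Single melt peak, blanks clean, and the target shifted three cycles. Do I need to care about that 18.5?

No, keep it and average all three. They give a mean of 18.33 with a standard deviation of about 0.15 cycles, which is ordinary pipetting variation. The usual rule of thumb is that technical replicates should fall within about 0.5 cycles of each other, and yours span 0.3.

Dropping the 18.5 would move the mean by only 0.08 cycles, or about 6% in your expression estimate. A three-cycle shift in the target is roughly eightfold, assuming good primer efficiency and similar tubulin values in the samples being compared, so your conclusion is the same either way. With a single melt peak and clean blanks, there's no reason to rerun the plate.

Carry on with the delta-delta Ct calculation, using the triplicate mean as one value for that sample. Take your error bars from independent biological replicates, and do the statistics on the delta Ct values before converting to fold change.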